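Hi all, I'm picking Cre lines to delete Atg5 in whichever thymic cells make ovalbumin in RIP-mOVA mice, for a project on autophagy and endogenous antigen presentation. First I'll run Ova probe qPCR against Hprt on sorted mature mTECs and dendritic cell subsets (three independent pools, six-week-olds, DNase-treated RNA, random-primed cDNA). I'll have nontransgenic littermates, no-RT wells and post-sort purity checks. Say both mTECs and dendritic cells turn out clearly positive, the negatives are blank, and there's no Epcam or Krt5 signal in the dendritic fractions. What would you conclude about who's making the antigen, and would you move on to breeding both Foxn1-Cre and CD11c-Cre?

Your qPCR detects a short stretch of Ova-containing RNA in a sorted population. To mean that those cells make the antigen, the signal must come from the transgene, have been transcribed in those cells, and belong to a message that is translated into ovalbumin.

Blank littermate and no-RT wells, together with DNase treatment, dispose of cross-reaction and genomic DNA. Could stray mTECs or engulfed fragments explain the dendritic signal? The purity checks and absent Epcam and Krt5 make that unlikely, since epithelial material should bring those abundant transcripts along. I would accept that both populations probably transcribe the sequence.

But does that RNA encode protein? Nothing here shows it. Random priming copies unspliced, truncated, antisense and read-through RNA as well as proper messages, and an internal probe cannot distinguish them. A transgene sits among host regulatory elements, which may drive transcription across it without yielding antigen. In mature mTECs, productive expression from an insulin promoter fits their normal display of tissue-restricted genes. In dendritic cells there is much less reason to expect it, so nonproductive transcription is a serious alternative.

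Would staining or a T cell assay on the same dendritic cells settle it? No, because thymic dendritic cells acquire protein and peptide-MHC from mTECs. For the same reason, a CD11c-Cre phenotype could be misleading: deleting Atg5 might change the handling of acquired antigen, which you would then interpret as endogenous presentation after months of breeding.

The useful test removes the epithelial source. Put RIP-mOVA marrow into congenically marked nontransgenic hosts, then ask whether donor thymic dendritic cells stimulate OT-I or OT-II cells without added antigen, using nontransgenic marrow and peptide-pulsed cells as controls. That takes about two months, considerably less than building the conditional line.

I would conclude that mTECs are the likely producers and that dendritic production remains unproven. Start the Foxn1-Cre cross now and hold CD11c-Cre for the chimeras, breeding it if the donor cells present their own ovalbumin and leaving it out if they do not.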